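Dear student,

What can a well-replicated result still hide? People measuring membrane fusion put different fluorescent probes into two sets of vesicles. Their replicates agree, yet exchanging the probes can turn a strong signal weak, possibly in part because dyes move without fusion. Repeating one arrangement never reveals how much depends on that arrangement. I thought of this over your plan.

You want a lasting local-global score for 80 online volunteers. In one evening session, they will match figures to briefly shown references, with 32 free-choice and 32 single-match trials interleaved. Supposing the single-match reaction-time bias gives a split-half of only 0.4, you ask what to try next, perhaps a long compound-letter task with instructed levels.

That evening is your one probe arrangement, and the halves are your replicates. They cannot distinguish a person's enduring bias from that night's condition. The letters would look better, probably helped by temporary states, and you would trade away the score more likely to last.

These tasks can change places on retest. Long directed tasks reach split-halves of 0.8-0.9 but correlate only about 0.3 across a week. Matching reaction time can retest near 0.7, although the evidence is still slight. Nor would your 0.4 forbid that. It corrects to 0.57, with an interval of roughly 0.3-0.75 at your sample size.

Your equivalent of exchanging probes is changing the day. Invite everyone back a week later and bootstrap participants for both correlations. If retest matches or beats the split-half, stay with matching and lengthen it.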